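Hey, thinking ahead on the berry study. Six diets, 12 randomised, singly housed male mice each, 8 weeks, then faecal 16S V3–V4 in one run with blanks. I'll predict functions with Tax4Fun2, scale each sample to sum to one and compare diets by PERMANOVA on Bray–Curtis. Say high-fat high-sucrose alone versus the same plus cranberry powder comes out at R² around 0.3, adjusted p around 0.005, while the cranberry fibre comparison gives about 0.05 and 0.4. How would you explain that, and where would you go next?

I'd start with what this readout responds to. Tax4Fun2 matches 16S sequences to reference genomes and weights their gene content by abundance, so the distances reflect which matchable organisms are present. If no microbial activity changed beyond a reshuffling of taxa, I could still get this separation. One bloom of a genomically distinctive organism, such as Akkermansia, might be enough.

Could the powder supply the signal itself? Plant chloroplast and mitochondrial DNA can amplify with V3–V4 primers, and blanks wouldn't reveal it. But it would have to survive digestion, make up an appreciable share of a bacteria-rich sample and then match a reference genome. Plant organelle sequences should generally fail the usual 97% identity cutoff, so I think this is unlikely. I'd filter them out anyway.

I also wonder what could be hidden. Mouse gut groups such as Muribaculaceae can be poorly matched, and rescaling to one conceals how many reads were discarded. A fibre response among those organisms, or among taxa with similar genes, could disappear. That matters mainly for the null result, and I'd check the unused read fraction by diet.

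My reading would be that cranberry powder really shifts community composition, with diet accounting for about 30% of the variation in predicted profiles in that comparison. Polyphenols are the likeliest cause, since they reach the colon and favour tolerant organisms, although the powder differs from the fibre in other ways too. Fibre shows no detectable shift, with an R² close to the roughly 0.04 expected by chance for 24 mice. Next I'd compare powder with fibre directly, check dispersion, repeat the analysis on sequence variants and identify the driving taxa. Then I'd test the leading functions with shotgun sequencing and metabolite measurements, and feed a matched polyphenol extract to test the cause.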